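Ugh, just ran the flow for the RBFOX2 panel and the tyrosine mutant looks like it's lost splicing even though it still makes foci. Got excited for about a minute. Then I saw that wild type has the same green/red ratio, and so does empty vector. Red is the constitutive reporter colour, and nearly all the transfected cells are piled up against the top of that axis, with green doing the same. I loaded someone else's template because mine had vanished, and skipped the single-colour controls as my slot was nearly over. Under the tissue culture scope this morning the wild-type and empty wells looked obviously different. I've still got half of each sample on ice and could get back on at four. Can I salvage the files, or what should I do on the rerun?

Take the four o'clock slot, because those files can't give you a splicing ratio. The borrowed voltages almost certainly saturated both detectors, so every sample reads maximum over maximum. Compensation or rescaling can't recover clipped values. Do check the raw, uncompensated data on the full axis in case it's only a display limit. Otherwise, the few on-scale cells are too biased to trust. The mutant is still untested, and what you saw down the scope suggests the reporter works.

Keep the samples dark and on ice, then filter them and add DAPI just before running if you have a violet laser. Bring untransfected cells and green-only and red-only cells if you have any. Any line expressing the same fluorescent protein will do.

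Start a blank experiment with no inherited compensation, and check the lasers and filters. Using small aliquots at low flow, preview wild type and empty vector, and lower both voltages until the brightest cells sit at least half a log below the top. Check the mutant too, and look at height as well as area, since height can clip first. Confirm that wild type and empty separate before using up anything else, then fix the settings and collect about 10,000 live, single, red-positive cells per sample.

If you have no single-colour cells today, record uncompensated and run them later at identical settings. A large difference should show anyway, but treat the numbers as provisional. Compare median per-cell green/red ratios within the same red window.

If the cells are still off scale at the lowest sensible voltages, retransfect with five to ten times less reporter. Pellet and freeze any leftovers today, or put them in TRIzol, since RT-PCR across the reporter exon will answer the question whatever the cytometer does. And export your template before you leave.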